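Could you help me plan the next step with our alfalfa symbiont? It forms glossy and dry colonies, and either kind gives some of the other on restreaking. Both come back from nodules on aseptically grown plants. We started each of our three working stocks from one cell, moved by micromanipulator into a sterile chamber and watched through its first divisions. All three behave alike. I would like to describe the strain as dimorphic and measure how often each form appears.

Go ahead with that description. Recurring colony types can mislead when the founder was a clump of different bacteria, which may survive both streaking and nodule passage. Your stocks each descend from one cell that you actually saw, so there was no founding clump, and detergent dispersal is unnecessary.

Grow replicate cultures from glossy and dry colonies under identical conditions for the same number of generations. Dilution-plate them and count both forms. Report the proportion of the alternative form in each culture, along with the medium, incubation time and variation among replicates.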